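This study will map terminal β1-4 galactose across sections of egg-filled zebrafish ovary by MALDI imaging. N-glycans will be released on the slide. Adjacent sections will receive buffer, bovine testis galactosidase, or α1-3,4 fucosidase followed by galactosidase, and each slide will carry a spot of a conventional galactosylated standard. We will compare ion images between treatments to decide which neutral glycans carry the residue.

Unchanged ions can arise from galactose-free glycans or from Galβ1-4Gal caps, which in zebrafish eggs resist bovine galactosidase and also shield the antenna's fucose from fucosidase. A digested standard spot cannot distinguish these explanations. We will therefore never map persistence alone as absence. Persistent ions will be checked for surplus hexose and for a Hex2HexNAc1dHex1 fragment. Linkage will be assigned in extracts, using a β1-4-specific enzyme proven on Galβ1-4Gal or independent structural analysis. Ions for which the residue is neither demonstrated nor excluded will be labeled "resistant, unresolved."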